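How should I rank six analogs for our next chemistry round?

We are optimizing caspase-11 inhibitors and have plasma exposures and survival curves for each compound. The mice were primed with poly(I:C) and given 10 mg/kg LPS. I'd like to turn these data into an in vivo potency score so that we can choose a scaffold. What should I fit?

Most people would start by fitting survival against exposure, but that could reward your best TLR4 blocker. At your dose, death may still require TLR4, priming notwithstanding. First check whether primed *Tlr4*−/− mice succumb, following them beyond 48 hours. If they survive, find the lowest challenge that reliably brings them to humane endpoints while leaving *Casp11*−/− mice an advantage. Try around 25 mg/kg in PBS, though support for that value is limited to one colony. Accept that only about a quarter of caspase-11 knockouts may survive. Retest the analogs there, then rank them.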